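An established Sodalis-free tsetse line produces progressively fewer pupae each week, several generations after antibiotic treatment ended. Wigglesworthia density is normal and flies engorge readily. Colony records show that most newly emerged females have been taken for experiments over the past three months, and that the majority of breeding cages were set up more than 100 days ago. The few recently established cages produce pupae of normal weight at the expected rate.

The colony has most likely grown old because its replacement females went to experiments. Tsetse produce only one larva every nine or ten days, and beyond about 100 days both survival and fecundity fall. Normal output from the young cages argues against a lasting effect of antibiotics or Sodalis loss.

The fix is to pause experimental withdrawals and set up new cages weekly, mating females at about three days old with males at least a week old, at roughly one male to three females. Old cages should stay until their replacements are producing.

Recovery will take two to three months or more, since first larvae take nearly three weeks and pupae another month. Weekly pupae per living female, logged by cage, should be around 0.6 in young producing cages. Once numbers recover, experiments get only the surplus above a fixed breeding quota.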